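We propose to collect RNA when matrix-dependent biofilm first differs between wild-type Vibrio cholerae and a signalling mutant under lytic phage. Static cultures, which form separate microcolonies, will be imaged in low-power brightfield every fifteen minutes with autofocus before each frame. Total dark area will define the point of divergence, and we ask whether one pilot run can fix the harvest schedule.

Focus drift would be most reviewers' objection, but refocusing each frame answers it.

My concern is that the schedule rests on objects whose composition is never tested. Software can trace a thing perfectly and still misname it. In gel imaging, droplets trapped inside pores are traced correctly but treated as walls, so the pores measure too small.

Here the misnamed objects add signal. Once lysis begins, matrix-deficient strains can form large aggregates that are absent from wild type. The mutant's curve would be lifted, so the true divergence could appear late or never, and the RNA would miss it.

A pilot can set the schedule only if it includes a strain unable to synthesise matrix, followed throughout with and without phage. Use its infected wells to choose a maximum object area that excludes aggregates while sparing merged wild-type colonies. Apply this to all wells, and verify in reserved wells that the null stays near baseline. Book the harvest once nearby cutoffs give the same divergence time.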